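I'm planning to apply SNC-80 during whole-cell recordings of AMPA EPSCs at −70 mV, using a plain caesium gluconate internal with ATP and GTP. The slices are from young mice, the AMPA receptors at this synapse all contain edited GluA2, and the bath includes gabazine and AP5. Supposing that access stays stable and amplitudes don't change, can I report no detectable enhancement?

You would be interpreting a negative result from a dialysed cell, which can mislead if dialysis has already removed the restraint that the drug would lift. In CA1, losing polyamines can enlarge EPSCs and mask enhancement by δ agonists or tianeptine. Reports differ, so people working there should include 100 µM spermine, even at −70 mV, and check against cells without it.

That masking requires receptors that polyamines appreciably block, namely the calcium-permeable ones. Yours all contain edited GluA2, so washout has essentially no block to remove, and spermine should make little difference.

You can therefore read the result in the ordinary way. Keep your internal, compare baseline with the response after 10–20 minutes of drug, and report no detectable enhancement at this synapse under these conditions, giving the concentration and confidence interval.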